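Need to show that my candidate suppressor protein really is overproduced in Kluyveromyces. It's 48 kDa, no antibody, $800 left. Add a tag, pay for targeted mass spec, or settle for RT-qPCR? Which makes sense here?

I would add a tag. It measures protein, and primers, sequencing and an anti-HA or anti-FLAG antibody should fit within $800, especially if you can borrow the antibody.

To show overproduction you need a baseline, so put the same small tag, such as 3xHA, on both the chromosomal copy and the plasmid copy. Compare the tagged strain carrying empty vector with the same strain carrying the tagged plasmid. Use the C terminus unless it has a targeting signal, and confirm that the tagged construct still suppresses. Include the full-length, untagged gene in the same vector on those plates, since altering a protein's end can itself cause suppression. Kluyveromyces favors nonhomologous integration, so use 500 to 1,000 bp homology arms or a ku80 mutant, and check both junctions by PCR.

Grow three independent transformants under selection, make alkaline or TCA extracts, and run twofold dilutions on a 10% gel with an untagged control. Normalize to total protein, since tubulin and actin run close to your protein. Avoid immunoprecipitating first, because the heavy chain runs there too.

Mass spec is better if tagging kills function or integration proves difficult. Targeted assay development could consume your budget, so ask for a quote on label-free analysis of three samples per strain, which often suffices for a large increase. RT-qPCR is a cheap fallback, but it only lets you claim that the transcript is elevated.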